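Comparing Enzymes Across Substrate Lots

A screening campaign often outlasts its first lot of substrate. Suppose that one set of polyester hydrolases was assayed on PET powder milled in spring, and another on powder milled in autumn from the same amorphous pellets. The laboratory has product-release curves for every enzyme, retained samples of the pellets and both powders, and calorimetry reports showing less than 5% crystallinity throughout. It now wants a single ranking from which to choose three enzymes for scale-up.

Each release curve arises from an enzyme acting on a solid with its own processing history. The noncrystalline part of that solid contains a readily hydrolyzed mobile amorphous fraction (MAF) and a more resistant rigid amorphous fraction (RAF). Milling can convert the first into the second, probably through frictional heat, while crystallinity barely moves. A pooled ranking may therefore penalize good enzymes for the powder they received.

The deciding measurement is the height of the heat-capacity step at the glass transition, to which only MAF contributes.

1. Dry the pellets and both powders at room temperature. Scan triplicate 5–10 mg portions from 0 to 300 °C at 10 °C/min in a differential scanning calorimeter calibrated for heat capacity. Analyze the first heating, since melting erases the effects of milling.
2. Extend the baselines on either side of the glass transition to its midpoint. Divide their separation in W/g by 0.167 K/s to obtain ΔCp. Where relaxation or cold-crystallization peaks intrude, use the reversing signal of a modulated scan.
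3. From the melting and cold-crystallization enthalpies, calculate crystallinity as Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then MAF = ΔCp/(0.405 J/(g·K)) and RAF = 1 − Xc − MAF.
4. Compare each lot with the pellets. Provisional limits are three percentage points for Xc and five for MAF and RAF. Refine these from replicate scatter, since an error of 0.02 J/(g·K) alone moves MAF five points.
5. Validate the limits by testing whether product release follows MAF in pre-frozen and uncooled powders of one sieve fraction.

Pool the rankings only if both lots pass on all three fractions and have comparable particle sizes. Otherwise, reassay the candidates on one passing lot, pre-frozen in liquid nitrogen and milled cold. Do not rescale yields by MAF, which is not a ceiling on conversion. Even a passing lot may carry surface damage that whole-particle calorimetry misses.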